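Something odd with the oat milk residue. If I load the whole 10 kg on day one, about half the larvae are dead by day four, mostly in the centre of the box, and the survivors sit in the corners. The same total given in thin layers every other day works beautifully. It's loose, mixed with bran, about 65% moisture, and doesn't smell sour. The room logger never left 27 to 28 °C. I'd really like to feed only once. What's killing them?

Almost certainly heat. Microbes and larvae together can push the centre of 10 kg of loose, rich feed past 45 °C while the room stays at 28 °C. Thin layers shed that heat, and the corners are the coolest refuge.

Put a logger in the centre for the first four days, or probe the centre and a corner twice daily. A core above about 42 °C would make the case. If it stays below 38 °C, suspect oxygen shortage or ammonia instead, though both are less likely in a loose mix without a strong smell. For those, improve ventilation and add coarse fibre.

You can probably still feed once. Spread the 10 kg no more than 4 to 5 cm deep, which needs roughly 0.3 to 0.4 square metres, or split feed and larvae between two or three boxes. Leave them uncovered with a fan blowing across, and if possible run the room at 24 to 25 °C through the peak. Add water if the surface crusts. Mix the feed just before loading, since residue left in a heap may already be heating.

Try one box first, and spread it out immediately if it passes 40 °C. If it still overheats, give a third at the start and the rest around day four, when the larvae are big enough to eat it quickly.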